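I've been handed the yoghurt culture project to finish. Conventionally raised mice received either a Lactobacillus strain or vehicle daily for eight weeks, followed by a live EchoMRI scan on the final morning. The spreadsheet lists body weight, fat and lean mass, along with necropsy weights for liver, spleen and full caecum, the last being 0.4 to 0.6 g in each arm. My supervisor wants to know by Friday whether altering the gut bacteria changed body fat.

The caeca are of normal size and match between arms. I looked because a greatly enlarged caecum, as in germ-free mice, can register unpredictably as fat, and then I would need blindly dissected fat depots as my main outcome. With about half a gram in every animal, that concern does not apply, and the scans will serve. I'll compare scanned fat in grams, with lean mass as a covariate and cage as a random effect, and send over the treatment difference with its confidence interval.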